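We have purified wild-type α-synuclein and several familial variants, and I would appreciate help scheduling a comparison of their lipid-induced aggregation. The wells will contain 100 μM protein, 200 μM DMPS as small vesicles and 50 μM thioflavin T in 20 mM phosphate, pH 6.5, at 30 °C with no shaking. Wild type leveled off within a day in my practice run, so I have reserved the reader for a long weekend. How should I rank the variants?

Change the booking to 600 h, and record every variant for at least 400 h. Slow variants can remain at baseline or rest on temporary plateaus for 200–300 h, then become 50 or more times brighter than wild type. A weekend could give you the reverse of the later order.

Read every 20 minutes, using foil-sealed nonbinding plates and 0.01% sodium azide. Fix the gain with the wild-type plateau under 1% of the detector range so that late rises stay on scale.

Collect a circular dichroism spectrum at the start, and reserve wells for spectra and electron microscopy at 200, 400 and 600 h. Structure can change during flat stretches.

After 400 h, consider stopping only if everything has risen and flattened. One unvalidated rule is that each well's 12 h medians over the last 100 h span under 5% of its total rise. At 600 h, extend the run or label unresolved wells as still rising or not detected.

Rank at several shared times, giving each transition's midpoint and height, and do not equate brightness with yield. These timings come from one laboratory, so verify late rises with independent preparations.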